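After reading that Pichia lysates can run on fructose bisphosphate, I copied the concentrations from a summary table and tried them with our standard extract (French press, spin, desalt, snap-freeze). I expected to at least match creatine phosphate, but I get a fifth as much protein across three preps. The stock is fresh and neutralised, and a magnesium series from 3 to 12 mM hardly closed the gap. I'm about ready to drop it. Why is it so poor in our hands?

My best bet is that your desalting step removes small molecules that glycolysis needs. Creatine phosphate makes ATP through one added enzyme, whereas fructose bisphosphate relies on the extract's own pathway. In Pichia, it can lose in desalted extract yet beat creatine phosphate in crude extract.

Before dropping it, split one prep after the spin. Desalt half and freeze the rest directly, without gel filtration or dialysis. Test both energy sources at 20 mM in both halves, with no-template controls, to see whether the ranking reverses for you. Exactly what desalting removes is unclear, and adding back NAD and phosphate is unlikely to substitute. Leave both out of the crude reactions at first, since extra NAD can lower yields there.

Then, in the crude extract, titrate fructose bisphosphate from about 5 to 40 mM and recheck magnesium, since both it and the phosphate it releases bind magnesium.

Follow the time course and spot the finished reactions on narrow-range pH paper. A good start followed by an early stall and a pH below about 6.8 suggests acidification, so raise HEPES to 75 to 100 mM. A long lag suggests slow ATP regeneration at the start, which around 5 mM creatine phosphate plus kinase may bridge.

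If none of that helps, try one prep exactly as the authors made theirs, provided the savings matter at your scale. Otherwise, or if your application needs desalted extract, I'd stay with creatine phosphate.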